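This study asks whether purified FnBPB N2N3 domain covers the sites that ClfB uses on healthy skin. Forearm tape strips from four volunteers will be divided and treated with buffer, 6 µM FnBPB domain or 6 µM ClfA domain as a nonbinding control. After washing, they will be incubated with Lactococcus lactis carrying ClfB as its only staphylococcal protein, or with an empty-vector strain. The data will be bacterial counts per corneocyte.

Counts will be analysed as ordinary competition. A self-associating domain can conceal inhibition when the bacteria display that same adhesin, possibly by tethering them to the treated cells. These bacteria carry no FnBPB, so no substitute blocker is needed.

A blinded reader will count at least ten corneocytes per condition. Each volunteer's relative adherence will be 100 × treated mean / buffer mean, with the empty-vector strain defining background. A reduction with FnBPB but not ClfA will support shared sites, without identifying a single ligand. Unchanged counts will prompt an activity check and titration.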